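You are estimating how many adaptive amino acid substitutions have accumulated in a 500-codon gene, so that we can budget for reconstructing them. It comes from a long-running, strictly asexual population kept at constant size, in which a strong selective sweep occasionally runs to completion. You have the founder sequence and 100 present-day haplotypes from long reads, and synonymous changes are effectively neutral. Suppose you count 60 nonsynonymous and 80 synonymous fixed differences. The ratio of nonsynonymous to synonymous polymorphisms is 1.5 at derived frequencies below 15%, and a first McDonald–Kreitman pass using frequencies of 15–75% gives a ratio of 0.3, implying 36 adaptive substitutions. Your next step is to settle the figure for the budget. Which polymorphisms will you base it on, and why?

Let us see where 36 comes from. Multiplying 80 synonymous differences by 0.3 predicts 24 nonadaptive amino acid substitutions, leaving 36 of the 60. The excess of nonsynonymous variants below 15% suggests mildly harmful mutations, and we normally discard that class because selection removes them before they fix.

Does that reasoning hold here? This population never recombines. When a strong beneficial mutation sweeps, it fixes everything on the genome where it arose, including mildly harmful variants. That genome is approximately a random draw, so a variant at 5% has about a 5% chance of being carried along. Each rare variant is an unlikely passenger, but together they may contribute substantially. Excluding them would count their fixations as adaptive.

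Simply pooling all polymorphisms goes wrong in the other direction, because a singleton would count as much as a variant carried by half the population. The relevant quantity is what a typical haplotype carries, which means weighting each variant by its derived frequency.

Other worries matter less. The founder tells us which allele is derived, synonymous changes are neutral, and constant size removes expansion as an explanation for the rare variants. Repeated hits may hide some changes, but should not be the main problem.

The weighting could matter greatly. If rare variants supply a quarter of the summed synonymous frequency and intermediate ones the rest, the ratio becomes 0.6 and the estimate falls to 12. That is only an illustration, since the two ratios alone cannot give the answer.

I would base the budget on all the polymorphisms, weighted by derived frequency. Divide the summed nonsynonymous frequencies by the summed synonymous frequencies, multiply by 80, and subtract from 60. As one precaution, verify that singletons are not long-read errors. I am fairly confident that 36 is too high, but less sure of the replacement's precision, because today's haplotypes are a single snapshot standing in for the backgrounds of past sweeps.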